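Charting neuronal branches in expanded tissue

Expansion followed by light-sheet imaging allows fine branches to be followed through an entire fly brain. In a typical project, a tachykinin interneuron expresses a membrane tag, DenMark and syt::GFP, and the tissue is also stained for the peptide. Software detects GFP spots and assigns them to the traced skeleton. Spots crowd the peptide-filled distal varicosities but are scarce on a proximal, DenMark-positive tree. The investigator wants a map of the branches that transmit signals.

Better resolution cannot reveal vesicles that a reporter fails to label. Peptides are stored in dense-core vesicles and classical transmitters in small clear ones, often in different places. Since syt::GFP can mainly follow the peptide pool, the proximal tree may transmit despite appearing empty. Excellent spot detection in the distal varicosities does not exclude this.

Prepare matching single-cell specimens with nsyb::GFP, and compare its distribution with peptide staining branch by branch. Puncta of nsyb::GFP on a peptide-free, DenMark-positive branch suggest combined input and synaptic output. Peptide-rich varicosities without DenMark suggest peptide release, frequently outside synapses. Reserve the designation "input" for dendritic branches negative with both vesicle reporters.

Settle doubtful branches by serial-section immunogold electron microscopy of separately fixed, unexpanded tissue. Look for grouped clear vesicles or a dense bar facing a postsynaptic thickening, including between varicosities. Peptide labeling misses many peptide-poor profiles, so a low count is weak evidence of absence.

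The reporter bias is inferred from one cell class, and some peptidergic interneurons appear well polarized. Each new type needs its own check.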